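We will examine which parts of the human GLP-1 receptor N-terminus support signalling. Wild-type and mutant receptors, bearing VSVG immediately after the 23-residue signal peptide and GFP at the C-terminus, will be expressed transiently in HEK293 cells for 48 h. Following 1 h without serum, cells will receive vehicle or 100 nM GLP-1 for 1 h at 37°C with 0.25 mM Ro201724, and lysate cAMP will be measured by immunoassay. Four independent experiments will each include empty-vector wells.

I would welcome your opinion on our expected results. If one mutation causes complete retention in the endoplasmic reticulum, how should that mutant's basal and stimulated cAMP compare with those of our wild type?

The retained mutant should have basal cAMP similar to wild type, or slightly lower, and show essentially no rise with GLP-1. It should resemble the empty-vector wells under both conditions, while wild type gives a large increase.

GLP-1 is a peptide that does not cross membranes freely, so it cannot reach a receptor held entirely in the endoplasmic reticulum, even at 100 nM for an hour. Ro201724 slows cAMP breakdown in all wells but supplies no receptor stimulus. Basal values should be close because the wild-type receptor has little constitutive activity.

The tags could obscure this contrast only by nearly abolishing wild-type signalling, which is unlikely. VSVG is a short epitope placed after the signal peptide cleavage site, and C-terminal GFP generally permits Gs coupling. Moreover, 100 nM is roughly a hundredfold or more above the usual cAMP EC50, so a modest potency shift would barely register. Both receptors carry the same tags, making tagged wild type the appropriate comparator.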